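Can a culture have plenty of food and still go short? The skin yeast Malassezia furfur turns tryptophan into brown pigments, yet a capable strain may stay pale on a simple Tween 80 agar containing tryptophan. It browns on other media, possibly because they provide sulfur, which that agar's recipe omits.

Another yeast, Pichia pastoris, can abruptly degrade its secreted product when grown in diluted salts, despite being fed carbon. Dilution shrinks the ammonium reserve, and nitrogen starvation may release proteases. Adding ammonium chloride at the outset protects the product.

In both, an apparently bad producer may simply lack a secondary ingredient.

**Exercise**

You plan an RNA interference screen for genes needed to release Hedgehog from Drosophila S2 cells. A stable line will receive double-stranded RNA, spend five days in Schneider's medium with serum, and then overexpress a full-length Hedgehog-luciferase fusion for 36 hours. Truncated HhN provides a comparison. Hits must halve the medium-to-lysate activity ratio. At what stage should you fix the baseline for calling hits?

**Solution**

Ask first what corresponds to the sulfur or ammonium. Hedgehog matures by a self-cleavage that uses cholesterol, which insect cells must import. Unlike the yeast explanations, this requirement is established. A shortage strands precursor in the cells, depressing the baseline and leaving less room to detect a further fall. The weak release could pass for normal retention by Hedgehog's lipid anchor.

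Complete medium does not guarantee enough cholesterol: adding it improves full-length processing and release, while HhN release does not rise. Therefore titrate water-dispersible cholesterol first, at 0, 0.5×, 1× and 2× the supplier's strength. Blot lysates, calculate processed/(processed + precursor), and choose the lowest dose giving a plateau with healthy cells. Supply it to both constructs during the five days and the induction, and only then fix the baseline.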